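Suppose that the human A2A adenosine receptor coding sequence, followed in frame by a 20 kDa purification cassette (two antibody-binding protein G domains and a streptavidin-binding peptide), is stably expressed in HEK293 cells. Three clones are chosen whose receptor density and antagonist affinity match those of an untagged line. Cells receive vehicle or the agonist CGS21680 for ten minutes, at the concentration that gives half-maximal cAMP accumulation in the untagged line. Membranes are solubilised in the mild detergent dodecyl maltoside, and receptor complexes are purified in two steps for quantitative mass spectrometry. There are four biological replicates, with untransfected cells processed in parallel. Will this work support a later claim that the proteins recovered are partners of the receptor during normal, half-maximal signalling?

Matching receptor density and antagonist affinity tells us that the tagged receptor folds, binds ligand and is no more abundant than in the reference line. Neither measurement tells us that it signals normally, because an antagonist binds well whether or not the receptor couples to Gs. The cassette adds 20 kDa to the cytoplasmic tail, which in A2A is about 120 residues long and binds several regulatory proteins. It could therefore alter coupling, desensitisation or trafficking while leaving binding intact.

That matters especially because the dose is borrowed from the untagged line. The half-maximal concentration for cAMP depends on coupling efficiency and amplification as well as affinity. On a simple saturation curve, a fivefold loss of potency would turn our intended 50% response into about 17%, and a fivefold gain would make it 83%. The maximum could change too. Three clones protect against clonal quirks, but they all carry the same cassette, and untransfected cells cannot reveal its effect on signalling.

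Background binding is less troubling. Untransfected cells identify proteins that stick to the resins, and two purification steps reduce them further. Proteins binding the cassette itself should be similar with vehicle and agonist, so they are unlikely to mimic recruitment, although unchanged hits remain only candidates. Detergent and washing will also lose transient partners, but that shortens the list without invalidating what is recovered.

As it stands, the work would identify proteins that purify with a tagged receptor at a stated agonist concentration, but would not support the claim of normal, half-maximal signalling. We are confident about that gap, although the tag may prove harmless. Before purification, we should compare full CGS21680 cAMP curves at ten minutes in all three clones and the untagged line, including basal and maximal responses. If they agree, the dose stands, and confirming key partners with the untagged receptor would justify the claim for those proteins. If they differ, adjusting the dose alone would not establish normal behaviour.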